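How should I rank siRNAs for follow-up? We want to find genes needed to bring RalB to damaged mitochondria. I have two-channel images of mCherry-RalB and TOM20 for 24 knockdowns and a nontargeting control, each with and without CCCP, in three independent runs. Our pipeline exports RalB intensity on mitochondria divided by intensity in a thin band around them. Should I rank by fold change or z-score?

Either ranking could come out backward. After CCCP, RalB tends to collect in puncta next to mitochondria, right in your band. Recruitment then lowers your ratio, and a knockdown that blocks it looks like an enhancer.

Plot intensity across mitochondria in each condition. If RalB peaks to the side of TOM20, rescore the whole set by proximity:

1. Make binary masks after median and top-hat filtering.
2. Within a sliding square, count TOM20 pixels (m), RalB pixels (p) and pixels belonging to either (u).
3. Calculate min(m/p, p/m) × (m + p)/(2u), and average across squares containing both signals.
4. Rank knockdowns by how much they shrink the CCCP-induced increase relative to the nontargeting control, using run means.

Choose the square's width beforehand on separate controls, doubling upward from 4 pixels. Knockdowns may alter mitochondrial area or clustering, so check that hits survive different thresholds, and compare puncta distances against random placement in the same region. The index has had little validation, which makes that direct distance check worthwhile before you order reagents.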